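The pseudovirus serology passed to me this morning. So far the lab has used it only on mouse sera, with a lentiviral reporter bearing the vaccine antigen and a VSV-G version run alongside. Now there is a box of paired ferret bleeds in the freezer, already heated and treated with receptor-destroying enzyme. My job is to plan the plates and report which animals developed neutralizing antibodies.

The change of species is what needs my attention. VSV-G is reasonable for mice, but ferret sera can suppress it without any VSV exposure, and the treatments these samples received may not prevent that. Copying the mouse layout could have me discarding good sera.

I'll request particles bearing RdPro, a modified RD114 envelope, as my first candidate. That preference has little evidence behind it, so my first plate will compare both controls against several pre-immune and immune bleeds. I'll use our usual cells, backbone and treatment, from the strongest serum concentration down.

For each virus separately, I'll subtract background and express the signal as a percentage of its background-corrected no-serum wells. I want values near 100%, within no-serum scatter, with no dependence on dose. Pass criteria get written afterward.

A dip in VSV-G alone won't disqualify a titer, provided the pre-immune bleed spares the target. A dip in both controls will send me looking for toxicity or general inhibition. Our mouse work can keep VSV-G wherever it is already flat.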